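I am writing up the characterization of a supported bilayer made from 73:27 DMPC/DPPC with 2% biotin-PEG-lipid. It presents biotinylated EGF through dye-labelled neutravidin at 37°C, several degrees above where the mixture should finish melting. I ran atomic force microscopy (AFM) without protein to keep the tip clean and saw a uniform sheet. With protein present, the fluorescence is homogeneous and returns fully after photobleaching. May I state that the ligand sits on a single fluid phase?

Calling this a single phase could overlook gel nanodomains created by the coupling itself. Neutravidin appears capable of inducing them this close to melting, and your scans and the phase diagram both describe protein-free lipid. Ordinary fluorescence cannot resolve them, and anchors simply travel around them to refill a bleached spot.

Your most useful experiment is a pair of AFM images at 37°C. Scan a roughly 3 µm field, introduce your usual protein loading into the liquid cell, and scan again an hour later.

Next, bleach your mixture, nearby ratios and pure DMPC, keeping support, anchors, loading and temperature alike. A short, uniform circular bleach gives D = 0.224w²/t from radius w and half-time t. Full recovery with D consistently below the DMPC-rich plateau suggests obstacles, even if the gap is modest.

The gel interpretation rests on indirect evidence, so check that any patches are absent from coated DMPC and disappear reversibly with heat. Meanwhile, write that EGF is mobile in a connected fluid phase that may contain gel nanodomains.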